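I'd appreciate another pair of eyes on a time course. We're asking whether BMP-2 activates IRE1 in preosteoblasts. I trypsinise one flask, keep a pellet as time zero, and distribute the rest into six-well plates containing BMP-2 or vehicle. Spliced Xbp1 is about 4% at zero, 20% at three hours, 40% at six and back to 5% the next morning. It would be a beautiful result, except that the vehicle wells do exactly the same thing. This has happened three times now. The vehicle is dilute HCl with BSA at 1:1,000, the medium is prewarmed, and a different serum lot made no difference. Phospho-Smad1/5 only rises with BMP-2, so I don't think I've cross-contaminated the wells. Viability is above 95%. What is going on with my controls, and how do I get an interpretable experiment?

Replating is almost certainly the cause. As preosteoblasts such as MC3T3-E1 attach and spread, splicing peaks around six hours and settles by 24. Your time zero precedes this. It tracks spreading, so replacing trypsin with EDTA won't help, and subtracting the vehicle signal is unreliable because the responses may not add.

- Plate 48 hours ahead (at least 24), staying subconfluent, and make the last medium change the evening before.
- Spike BMP-2 or vehicle into the existing medium, since refeeding can also affect splicing.
- Lyse directly in the wells at 0, 3, 6, 24 and 48 hours, with matched vehicles and a thapsigargin control (300 nM, four hours).

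To confirm the cause, compare replated and undisturbed cells at six hours with no additions. If settled cells still respond to vehicle, test the carrier against a mock addition. If BMP-2 induces phospho-Smad but no splicing, sample days two to seven, when matrix secretion increases.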